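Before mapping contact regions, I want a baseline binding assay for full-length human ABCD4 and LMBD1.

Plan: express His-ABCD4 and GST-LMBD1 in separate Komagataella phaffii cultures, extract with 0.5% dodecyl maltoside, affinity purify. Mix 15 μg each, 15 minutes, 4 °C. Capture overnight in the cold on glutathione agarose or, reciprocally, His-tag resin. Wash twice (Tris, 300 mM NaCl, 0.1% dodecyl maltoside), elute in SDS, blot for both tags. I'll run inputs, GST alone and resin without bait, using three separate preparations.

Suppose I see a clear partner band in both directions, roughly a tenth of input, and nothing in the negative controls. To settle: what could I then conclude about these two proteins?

Each protein has to survive extraction, find its partner, stay on the resin and reach the blot, so I would ask whether your band could arrive by another route. The main possibility is that two very hydrophobic proteins aggregate or share a micelle, which soluble GST cannot test. Aggregates that simply settle or stick should appear on bait-free resin, however. Dodecyl maltoside at 0.1% is roughly ten times its critical micelle concentration, so provided you keep that level during binding, empty micelles should comfortably outnumber proteins. Chance sharing is unlikely to retain a tenth of the input through washing, although some co-aggregation remains possible.

A yeast protein could also co-purify and bridge the pair. It would have to recognise both human proteins and survive purification at appreciable stoichiometry, which is less likely than direct binding. Finally, material is lost as misfolded protein, uncaptured bait, complexes dissociating in the washes and aggregates in boiled SDS samples. These losses mostly weaken a real signal, so 10% recovery is quite credible.

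You could conclude that ABCD4 and LMBD1 associate in detergent, most likely directly, without needing another human protein. That fits LMBD1's established role in escorting ABCD4 to lysosomes and gives you a sound baseline for mapping. The recovery would not establish affinity, stoichiometry or transport function. When you begin testing fragments, add an unrelated GST-tagged membrane protein as a specificity reference, since truncations expose new hydrophobic surfaces.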